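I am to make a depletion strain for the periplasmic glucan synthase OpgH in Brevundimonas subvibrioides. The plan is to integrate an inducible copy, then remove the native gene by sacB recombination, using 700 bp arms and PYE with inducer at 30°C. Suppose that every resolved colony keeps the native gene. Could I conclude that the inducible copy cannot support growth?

What would I actually have tested? I am altering one of the cell's protections, and asking it to survive transformation and selection in the very conditions that it protects against. A level of protection that suffices for steady growth may fall short during those steps. A perfectly viable strain could then never appear.

Here the protection is periplasmic glucan, which supports the envelope at low osmolarity, and PYE is a dilute medium. If new deletants die on it, I will see only wild-type segregants, blame the inducible copy, and start rebuilding a construct that may be sound.

There is reason to take this seriously. Caulobacter crescentus OpgH depletion strains should be built in M2G minimal medium with inducer, because construction can fail in PYE even though the finished strain grows normally there when induced. Osmolarity is probably responsible, although nutrients and growth rate also differ. For Brevundimonas it is only a suspicion, but it is enough to block my conclusion.

So I will check that the parent grows on M2G, supplemented if necessary, and run the construction in both media. The M2G branch will stay in M2G with inducer through recovery, integrant selection, outgrowth, sucrose counterselection and patching. I will test about 24 resolved colonies from each branch with primers outside the arms. If neither gives a deletion, I will revisit medium and complementation before picking more.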